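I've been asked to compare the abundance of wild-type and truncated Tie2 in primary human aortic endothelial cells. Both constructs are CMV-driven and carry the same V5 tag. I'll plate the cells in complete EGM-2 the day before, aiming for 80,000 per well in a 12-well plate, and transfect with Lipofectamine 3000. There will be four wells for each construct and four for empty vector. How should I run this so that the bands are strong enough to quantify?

I should keep 5 µM MRT67307 on the cells for the first 24 hours, making sure that it goes back in after the rinse. Without it, these cells make so little protein from a lipofected plasmid that I'd be comparing two bands near background. With it, I can expect a four- to fivefold increase.

My instinct would be to load more DNA, but doubling it isn't reliably useful with next-day cultures. It does roughly double expression in cells seeded sparsely and grown for two days, so I can hold that in reserve.

Here is the order of work.

1. I'll make complexes at 2.5 µg DNA per million cells. That means 0.2 µg per well, or 0.8 µg of each plasmid before pipetting excess.
2. I'll add MRT67307 to 5 µM in all twelve wells, including the empty-vector ones, and add the complexes immediately afterward.
3. At 4 hours, I'll rinse. Leaving the complexes until morning would probably kill the cells, drug or no drug.
4. I'll refeed with complete EGM-2 containing 5 µM MRT67307. At 1 mL per well, 13 mL is enough, which takes 6.5 µL of a 10 mM stock. I'll label this tube clearly, because reaching for plain medium would throw away the whole gain. Exposure before or during transfection is not enough.
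5. At about 24 hours, I'll wash and return to drug-free medium. Expression survives the washout, and there is nothing to gain by waiting.
6. At 48 hours, I'll lyse, load equal protein and probe for V5.

The drug may work by easing cGAS–STING sensing of the plasmid, but that is unproven, so I won't swap in a STING inhibitor. Nor will I add BX795, since 1 µM on top of MRT67307 lowers expression in these cells. I'm ordering MRT67307 and booking the 4-hour refeed in my calendar.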